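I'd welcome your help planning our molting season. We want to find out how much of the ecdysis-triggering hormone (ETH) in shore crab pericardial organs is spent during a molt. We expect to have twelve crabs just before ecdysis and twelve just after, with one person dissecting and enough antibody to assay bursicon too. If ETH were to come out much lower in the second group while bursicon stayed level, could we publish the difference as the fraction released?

Numbers like those could arise from secretion or from tissue staying behind in the crab. Near the molt these organs are nearly see-through and tear easily. Their ETH lies mainly on the anterior and posterior bars by the branchiocardiac veins, while bursicon is abundant in the ventral trunks too. Incomplete organs can yield a small fraction of the full ETH content, with loss of those bars the leading explanation.

Before the season, remove both organs intact from three to five intermolt crabs. Extract one whole, and split the other into the vein regions and everything else. Measure both peptides and see whether the portions total the whole. If the leftover portion retains bursicon but little ETH, drop bursicon as your control.

During the season, start by grading each organ's ETH-rich regions before extraction, excluding on anatomy only. For evidence of release itself, assay finely staged hemolymph and confirm the signal against synthetic ETH by HPLC, though that will not identify the source.

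Publish a depletion percentage only if both groups' organs are verifiably complete. Failing that, publish the amounts recovered, whatever bursicon does.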